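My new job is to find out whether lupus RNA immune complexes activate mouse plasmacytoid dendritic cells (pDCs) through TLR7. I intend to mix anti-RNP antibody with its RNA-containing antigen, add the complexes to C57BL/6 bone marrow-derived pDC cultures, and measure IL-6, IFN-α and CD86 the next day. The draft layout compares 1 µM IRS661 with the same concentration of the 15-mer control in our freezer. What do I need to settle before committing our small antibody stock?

The control comes first, because every conclusion will be measured against it. At 1 µM, that 15-mer makes these cultures produce a lot of IL-6 and a moderate amount of IFN-α with no agonist present. It also pushes up IL-6 responses to influenza and polyU. I could therefore see less IL-6 with IRS661 than with the control even if IRS661 blocked nothing. Checking agonist-driven IFN-α would give me false comfort, since with those agonists it barely shifts at this dose.

I'll order a scramble of IRS661, phosphorothioated throughout, and use it at equal molarity. At 1 µM it leaves both cytokines unchanged in virus-stimulated 129S7 cultures, but that doesn't tell me how it behaves in C57BL/6 cells, alone or with immune complexes.

My pilot will have six conditions: vehicle, 1 µM 15-mer and 1 µM scramble, each with and without complexes. If I add a transfected RNA as a positive control, its agonist-free partners will get the transfection reagent too. At 24 hours I'll measure IL-6, IFN-α and CD86, looking for departures from vehicle in either direction.

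A scramble that stimulates gets replaced. One that inhibits gets replaced, or retested with both it and IRS661 at a lower dose. For replacements, I'd screen two new scrambles without the 5′ inhibitory motif, CpGs or guanine runs. Those rules are only educated guesses, as the 15-mer itself has no CpGs or long guanine runs.

Why would a control oligo stimulate at all? The mechanism is unknown. It happens with different suppliers' material, including a certified endotoxin-free preparation, so I can't count on a fresh tube to fix it. The IL-6 might come from other cells in the culture, but it would distort my comparison just the same.

I'll spend a little antibody on the pilot and hold the rest until a control matches vehicle on all three readouts.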